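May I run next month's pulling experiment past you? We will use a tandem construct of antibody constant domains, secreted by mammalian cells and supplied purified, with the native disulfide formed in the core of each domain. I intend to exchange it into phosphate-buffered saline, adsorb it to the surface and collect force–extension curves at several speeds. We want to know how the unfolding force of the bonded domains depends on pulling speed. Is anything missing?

Your preparation is fine. Core cysteines can be troublesome when a protein arrives folded and reduced and you have to create the bonds yourself. That is the case for bacterially made titin I65–I70, where peroxide alone achieves little and copper is added with it. Your domains come with their disulfides, so there is nothing to oxidize, and such a treatment would only risk damaging them.

Do the buffer exchange by size exclusion, which also lets you discard aggregates. Keep DTT, TCEP and other reductants out of all solutions. Adsorption requires no free terminal thiols, so you have no reason to add a reducing step.

Deposit the protein sparsely enough to pick up single molecules, calibrate the cantilever, and interleave the pulling speeds so that drift does not mimic a speed effect. When selecting traces, expect each domain to release only the chain lying outside its disulfide loop. Then plot unfolding force against the logarithm of speed. Go ahead with the protein as supplied.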